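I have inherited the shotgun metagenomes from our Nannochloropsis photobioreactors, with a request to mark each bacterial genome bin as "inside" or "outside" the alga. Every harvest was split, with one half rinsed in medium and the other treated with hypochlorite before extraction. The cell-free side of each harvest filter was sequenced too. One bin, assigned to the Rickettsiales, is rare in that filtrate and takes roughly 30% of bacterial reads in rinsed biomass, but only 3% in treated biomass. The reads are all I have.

What catches my eye is Rickettsiales, a group whose members mostly live within host cells. That makes me unwilling to enter "outside" on the strength of a tenfold drop. Bleach might damage DNA within the alga, or strip away a numerous extracellular stage, and shotgun sequencing would register either just as amplicons would. Evidence for these mechanisms is thin, and ordinary attachment also fits. I will enter "closely associated, location unresolved," give both percentages, and request confocal stacks with a specific fluorescent probe and an antisense control to settle it.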